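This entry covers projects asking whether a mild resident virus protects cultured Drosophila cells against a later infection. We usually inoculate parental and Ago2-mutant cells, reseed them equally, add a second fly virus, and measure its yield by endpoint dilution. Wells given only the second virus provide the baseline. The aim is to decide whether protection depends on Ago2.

Virus yield depends on the health of the producing cells. A virus tolerated by parental cells may injure mutants lacking RNA interference, making them appear protected. The evidence comes from limited mosquito-cell work, so check it in our fly lines.

1. Follow each line with the first virus alone until harvest. This matters most, because equal reseeding and matching baselines cannot reveal later injury from that virus.
2. Inspect the cells and run MTT, calculating 100 × infected signal / mock signal within each line. Appearance alone can miss reduced metabolism.
3. Record log10(challenge-only titre / pre-infected titre) next to viability, so readers can see whether protection tracks injury. Flag titres near the detection limit, which can hide differences.
4. Add an unrelated challenger, because suppression confined to sick cultures suggests a nonspecific effect.
5. Judge Ago2 only if both lines remain comparably healthy. Otherwise, record its role as unresolved and work mainly in parental cells. Even "not required" goes too far, since injury could hide lost protection.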